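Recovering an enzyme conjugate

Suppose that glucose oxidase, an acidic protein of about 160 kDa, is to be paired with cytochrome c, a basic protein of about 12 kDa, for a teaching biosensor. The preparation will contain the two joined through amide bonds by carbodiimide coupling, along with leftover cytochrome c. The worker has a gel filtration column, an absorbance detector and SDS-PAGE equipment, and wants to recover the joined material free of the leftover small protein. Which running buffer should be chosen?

An ordinary buffer containing about 150 mM NaCl is appropriate.

Oppositely charged proteins do sometimes call for a different choice. When attraction between charges is all that holds a complex together, salt can separate the partners during gel filtration. Adenovirus C5 hexon and human lactoferrin, for example, remain associated at 5 mM NaCl but largely separate at 10 mM. Other pairs may differ, so a suspected complex of that kind should be tested in nearly salt-free buffer before binding is ruled out.

Here the partners are joined by amide bonds, which salt cannot break. Whatever drew them together before coupling, they will travel as one molecule. Removing salt would offer no benefit, and could let free cytochrome c cling to the conjugate or stick to the resin. The usual procedure therefore applies.

1. Choose a column whose fractionation range separates the large conjugate from a 12 kDa protein.
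2. Equilibrate it in the normal buffer, such as 20 mM HEPES, 150 mM NaCl, pH 7.2.
3. Run each starting protein alone to establish where it elutes.
4. Clarify the quenched coupling mixture by centrifugation, and load a volume within the column manufacturer's recommendation.
5. Collect fractions while following protein absorbance and, if the detector allows, the visible absorbance of the heme. The conjugate should emerge well ahead of free cytochrome c.
6. Analyze the fractions by SDS-PAGE beside the starting proteins. Linked chains migrate more slowly than unmodified ones, while free cytochrome c remains near the bottom of the gel.

Unmodified glucose oxidase may overlap with the conjugate because their sizes are similar. That is a limit of size resolution and gives no reason to remove the salt. Pool the early fractions that contain linked product and lack free cytochrome c, leave out any aggregate at the void volume, and keep the preparation in the ordinary buffer.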